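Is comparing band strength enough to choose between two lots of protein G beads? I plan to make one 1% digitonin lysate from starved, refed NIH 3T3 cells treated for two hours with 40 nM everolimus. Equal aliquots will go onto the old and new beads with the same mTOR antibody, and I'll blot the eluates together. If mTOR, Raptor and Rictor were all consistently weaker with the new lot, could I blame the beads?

Compare the band intensities directly, starting with mTOR, and read a shared drop as poorer capture.

Everolimus does lower Rictor and Raptor recovery in these cells, which matters when you compare treated cultures with vehicle cultures. Your aliquots all come from one lysate, so any drug effect is identical in every tube and cannot explain a difference between lots.

Match the bead volumes, washes and loading, and keep the exposure unsaturated. If the lots perform alike, use either. If all three bands are consistently weaker with the new beads, keep the old lot and request a replacement.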